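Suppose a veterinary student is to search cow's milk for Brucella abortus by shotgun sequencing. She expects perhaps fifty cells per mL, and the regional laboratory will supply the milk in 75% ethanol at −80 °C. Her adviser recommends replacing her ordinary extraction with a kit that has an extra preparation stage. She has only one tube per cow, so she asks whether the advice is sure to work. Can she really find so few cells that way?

Consider first what happens if she ignores the advice. She extracts everything, cow DNA dominates the library, and the few Brucella fragments may never be read.

The extra stage is host depletion, which lyses animal cells and digests the exposed DNA. And yes, it works for detection here. With HostZERO, this organism is detectable at a few tens of cells per mL in cow's milk stored exactly this way. That is no promise of good recovery from every tube. The bacteria may go on shielding their DNA, or they may leak and merely lose less than the cow's cells do. We don't know which.

So what should she do? Under proper containment until inactivation, she spins the equivalent of 1 mL of milk at 16,000 × g and takes up the pellet in 200 µL of PBS. She follows the kit, beating for 3 minutes at 50 Hz in a precooled bead mill. She also sequences negative milk and blanks, since bench experience says kit DNA can pass for extra Pseudomonadaceae. She should take her adviser's recommendation.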